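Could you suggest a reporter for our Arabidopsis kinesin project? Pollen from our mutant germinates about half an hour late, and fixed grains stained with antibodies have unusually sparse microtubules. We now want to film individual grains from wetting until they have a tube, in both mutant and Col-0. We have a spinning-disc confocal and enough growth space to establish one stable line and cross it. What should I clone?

Clone LAT52::mCherry-MBD, with mCherry at the N-terminus of the MAP4 microtubule-binding domain, which labels grains and tubes. Tagged tubulins stay largely diffuse in grains, even pollen isoforms under native promoters in their own mutants, and EB1 fusions fail too.

Verify the domain's species of origin, transform Col-0, and make a moderately fluorescent line homozygous. Before crossing, confirm that germination, growth and fertility are normal, as expected at that expression level. Results vary between labs, so compare both stages with anti-β-tubulin staining of wild-type pollen, rejecting lines with missing filaments or excess bundles.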